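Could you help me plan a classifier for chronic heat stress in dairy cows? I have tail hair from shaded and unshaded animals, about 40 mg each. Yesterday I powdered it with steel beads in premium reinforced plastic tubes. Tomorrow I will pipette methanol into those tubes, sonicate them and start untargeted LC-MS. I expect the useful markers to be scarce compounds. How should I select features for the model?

Change tomorrow's extraction first, because no model can select a marker whose signal has vanished. Beads scuff even premium tubes, and methanol draws out plastic contaminants that can suppress faint ions. Filtering against blanks cannot undo that.

Pour each powder, still dry, into a fresh, tared tube, leaving the beads and stuck residue behind. Record its mass, then add methanol. Treat milled blanks identically. Drop features below three times the blank, and express the rest per milligram transferred to account for losses. Then select features within your cross-validation folds.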